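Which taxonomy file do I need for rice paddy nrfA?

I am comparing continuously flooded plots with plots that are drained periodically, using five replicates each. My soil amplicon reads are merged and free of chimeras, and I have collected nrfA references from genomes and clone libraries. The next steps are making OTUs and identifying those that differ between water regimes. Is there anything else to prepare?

Prepare a file with the gene clade built into every rank, following `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;` through genus. Get each sequence's clade from a protein tree containing known members, and keep your clones, padding absent ranks. With host names alone, many OTUs may come back as unclassified Bacteria, because one nrfA clade can span several phyla and votes disperse among them. Prefixes pool those votes. Also choose OptiClust at 97% over greedy clustering, which can coarsen identifications and conceal drainage effects. Error rates are not established, so estimate yours by classifying references excluded from training.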